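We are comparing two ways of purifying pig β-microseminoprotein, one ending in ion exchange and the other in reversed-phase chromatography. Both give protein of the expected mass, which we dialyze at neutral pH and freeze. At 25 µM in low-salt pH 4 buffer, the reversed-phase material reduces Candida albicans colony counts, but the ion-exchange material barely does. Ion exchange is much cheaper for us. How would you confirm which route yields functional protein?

Your routes may differ in how much calcium they leave behind. Bound calcium suppresses killing by β-microseminoprotein, can persist through neutral dialysis, and can matter even at pH 4. Comparing each prep with buffer could therefore make you abandon a sound process. Whether this explains your pig preps needs testing directly.

1. Premix each prep with equimolar EDTA, giving 25 µM of both in the assay. This is the deciding condition.
2. Also prepare each protein without EDTA, buffer only, EDTA only, and known active peptide with EDTA.
3. Incubate replicates with about 10,000 cells for four hours at 37°C, then plate.
4. Express killing as 100 × (1 − test count / control count). Use the EDTA-only count for every mixture, so that chelator toxicity is not credited to protein.
5. If activity returns, add 0.5 mM calcium chloride to one mixture and 0.5 mM magnesium chloride to another. Only calcium should cancel the rescue.

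If both preps kill similarly with EDTA, both routes yield functional protein. If your application excludes chelators, choose using the results without EDTA.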